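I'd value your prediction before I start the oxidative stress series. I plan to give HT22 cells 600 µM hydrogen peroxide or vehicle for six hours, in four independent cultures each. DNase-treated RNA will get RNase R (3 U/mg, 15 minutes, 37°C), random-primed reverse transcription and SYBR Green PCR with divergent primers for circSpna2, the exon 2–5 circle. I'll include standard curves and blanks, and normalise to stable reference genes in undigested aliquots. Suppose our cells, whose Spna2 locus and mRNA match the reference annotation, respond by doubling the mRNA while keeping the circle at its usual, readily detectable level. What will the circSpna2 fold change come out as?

I start by asking whether anything besides the circle could give a divergent-primer product, since a signal from linear RNA would follow the doubling. Duplicated or rearranged exons could do that, but the locus and mRNA match the reference, and DNase removes genomic template. On normal linear cDNA, the primers point away from each other. Reverse transcriptase can occasionally switch templates and mimic a junction, but that artefact would need to supply a fifth of the baseline signal to produce even a 1.2-fold change. Against a readily detectable circle, that is unlikely.

Next I look at the RNase R. Taken literally, 3 U/mg is about a thousandth of the customary 3 U/µg, so much of the linear RNA could survive. I would check that unit, but the specificity comes from the primers, so surviving mRNA should remain essentially invisible.

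Could the peroxide, or the warm magnesium-containing digestion buffer, nick circles and expose them to the enzyme? Fifteen minutes at 37°C causes little hydrolysis and affects both groups alike. Peroxide acts on only one group, but it is washed away before extraction, and it would have to leave a sizeable fraction of these short circles damaged, which is unlikely in otherwise intact RNA. The undigested reference aliquots remain a sound denominator, provided inputs and recovery are matched.

I expect a circSpna2 fold change of about 1.0, with the doubled mRNA making no appreciable contribution.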